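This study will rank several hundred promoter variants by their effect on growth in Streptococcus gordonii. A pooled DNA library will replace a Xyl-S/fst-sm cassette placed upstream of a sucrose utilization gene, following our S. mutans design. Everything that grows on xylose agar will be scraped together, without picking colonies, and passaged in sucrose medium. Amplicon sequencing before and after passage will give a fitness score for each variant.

The analysis assumes that xylose removes unedited cells. If it does not, the pool will consist mostly of the recipient, and library variants will be poorly sampled. The S. mutans design offers no assurance here. Cassettes carrying XylR(A7T) and XylR(A7S) both select strongly in that species, but in S. gordonii DL1 at spxB the first lowers counts about a thousandfold and the second hardly at all.

We will therefore build the recipient with A7T (IFDC4) and sequence the whole integrated cassette for unplanned mutations. Since our site is new, we will plate dilutions of several independent clones with and without 1% (wt/vol) xylose, including the cassette-free parent and a known working strain.

For each clone, fold selection is the titer without xylose divided by the titer with it. This ratio reveals a failure without explaining it. If every clone falls short, we will rebuild independently, then try another variant or selection method. The library will go only into a clone with normal uninduced growth and a ratio near 1,000 or higher.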